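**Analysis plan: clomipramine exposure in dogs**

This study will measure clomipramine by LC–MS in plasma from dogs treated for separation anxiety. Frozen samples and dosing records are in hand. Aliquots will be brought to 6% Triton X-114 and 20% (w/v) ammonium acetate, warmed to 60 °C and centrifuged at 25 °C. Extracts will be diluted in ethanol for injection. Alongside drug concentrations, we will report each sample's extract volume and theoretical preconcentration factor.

Any aqueous liquid beneath the surfactant will be withdrawn slowly through a microsyringe placed at the tube bottom, after decanting and before measurement or dilution. At this salt level, the extract can form the middle of three layers. Decanting alone would retain the salty bottom layer, exaggerating extract volume and diluting the drug, even with closely matching replicates.

Preconcentration will be calculated as plasma volume divided by isolated surfactant volume, then adjusted for added ethanol. Because canine plasma may separate differently, we will first count the layers in a pilot tube.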